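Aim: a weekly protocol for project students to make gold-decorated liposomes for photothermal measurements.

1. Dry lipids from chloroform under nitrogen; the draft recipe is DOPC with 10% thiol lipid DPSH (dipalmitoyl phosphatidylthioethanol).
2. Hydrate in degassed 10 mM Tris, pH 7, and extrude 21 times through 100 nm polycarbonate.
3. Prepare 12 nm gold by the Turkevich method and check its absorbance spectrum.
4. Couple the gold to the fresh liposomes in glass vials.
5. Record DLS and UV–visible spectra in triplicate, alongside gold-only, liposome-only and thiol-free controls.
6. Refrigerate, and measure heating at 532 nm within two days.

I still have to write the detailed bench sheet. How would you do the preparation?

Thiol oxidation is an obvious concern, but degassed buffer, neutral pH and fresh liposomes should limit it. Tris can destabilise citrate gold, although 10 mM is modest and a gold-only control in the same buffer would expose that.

Step 4 assumes that gold and thiol will touch once mixed, so what does an approaching particle encounter? Turkevich gold is coated in negative citrate. Each DPSH carries a negative phosphate at pH 7, and zwitterionic DOPC does nothing to offset it. The two surfaces therefore repel, and your dilute buffer screens them poorly. However strong the Au–S bond is, it cannot form across that gap, and the thiol has no long spacer to bridge it. The likely product is mostly bare vesicles and free gold, which would still look red and warm up under the laser. Longer mixing would leave the barrier in place, while added salt could aggregate the gold.

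I would write a cationic lipid into the recipe so that the membrane draws particles onto its thiols. Start with about 65:25:10 DOPC, DOTAP and DPSH by mass, extrude as drafted, and have students verify that the zeta potential is positive. Then add 100 µL of liposomes (3 mg/mL) to 220 µL of stirring colloid (about 1 mM gold) and allow two hours at room temperature. Successful batches should show slightly larger vesicles, a small red shift and no separate gold or aggregate peak. Keep DOTAP in your thiol-free control, because it can bind gold without any covalent bond.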